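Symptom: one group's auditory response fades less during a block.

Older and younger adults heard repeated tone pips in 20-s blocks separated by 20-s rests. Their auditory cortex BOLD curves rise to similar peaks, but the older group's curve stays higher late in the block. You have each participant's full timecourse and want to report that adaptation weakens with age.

Possible cause: every pip leaves an undershoot that lowers later responses. Shallower undershoots raise the plateau even with identical adaptation, and dividing by the peak cannot correct this.

Fix: relative to the 4 s before onset, average percent change at 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset). If offsets may differ, compare plateaus in offset-matched subgroups and fit sustained ~ group + transient + offset. A gap persisting with comparable transients and offsets supports altered adaptation. A vanishing gap leaves the question open, because adjustment can remove real effects.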